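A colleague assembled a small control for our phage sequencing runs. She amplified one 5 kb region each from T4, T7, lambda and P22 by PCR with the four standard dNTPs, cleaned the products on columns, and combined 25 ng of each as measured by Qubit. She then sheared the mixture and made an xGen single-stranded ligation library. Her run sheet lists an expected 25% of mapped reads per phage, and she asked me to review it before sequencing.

Keep the expected shares as she calculated them, dividing each Qubit mass by the total. That gives 25 ng out of 100 ng, or 25%, for every product.

The name T4 deserves a second look, because DNA taken from the phage itself has hydroxymethylated, glucosylated cytosines. Qubit seems to report only about a third of that material, while single-stranded ligation recovers it reasonably well. As a minor member of a Qubit-balanced pool, it can therefore take roughly two to three and a half times its planned share. It is multiple displacement amplification that loses it badly.

Her T4 fragment, however, was made by PCR with standard nucleotides. The copies contain ordinary cytosine, and leftover template contributes negligible mass. The dye reads this product as it reads the other three, so its correction factor is 1. Tripling its mass would introduce an error.

She should sequence as planned, map to the four amplicons, and compare each fraction with 25%, allowing for normal pipetting and library variation. The run sheet is correct.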